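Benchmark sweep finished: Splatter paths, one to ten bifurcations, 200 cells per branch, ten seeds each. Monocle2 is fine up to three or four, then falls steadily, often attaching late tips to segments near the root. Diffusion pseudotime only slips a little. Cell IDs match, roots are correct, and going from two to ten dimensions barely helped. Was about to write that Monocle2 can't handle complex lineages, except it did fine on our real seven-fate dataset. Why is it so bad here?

My best bet is the geometry of the simulation. Splatter generates paths from random expression changes, and nothing makes new branches move away from earlier ones, so short-circuits between non-adjacent segments can accumulate as you add forks. Monocle2's spanning tree takes those shortcuts, while diffusion pseudotime tends to suffer less. That would fit both the misplaced tips and your good seven-fate result.

To check, see whether the misplaced tips in a failing run are closest to the segments Monocle2 joined them to, ideally using the noise-free means. As a rough measure for each run, take the fraction of nearest-neighbor edges joining branches that share no branchpoint, in normalized expression and in each embedding. Overlap everywhere implicates the simulation, while overlap only in DDRTree implicates that embedding. Plot the fraction against bifurcation count, then accuracy against it within each level. Then regenerate the same topologies with PROSSTT or dyngen at 200 cells per branch, check them the same way, and see whether Monocle2 recovers. Three seeds at two, six and ten bifurcations would do.

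If the geometry looks fine, DDRTree may have too few centers, since the default grows slowly with cell number. Try doubling ncenter, and check that the ordering genes cover the late branches. Also confirm that both methods are scored on the same task, because ordering can survive a wrong topology.

Base the main comparison on levels where short-circuits are rare, and report the rest separately, with the seven-fate result alongside. A general claim needs Monocle2 to fail on well-separated trees from a second simulator too.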